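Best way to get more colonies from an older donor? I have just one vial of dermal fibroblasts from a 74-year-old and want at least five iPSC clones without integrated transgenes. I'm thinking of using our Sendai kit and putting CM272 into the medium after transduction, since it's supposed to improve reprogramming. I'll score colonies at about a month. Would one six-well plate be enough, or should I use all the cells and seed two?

Leave out the CM272 if you are using Sendai. Adding it after transduction wipes out colony formation in human fibroblasts, primary cells included. Both plates would come up empty, and you would have spent your only vial.

The improvement you have heard about is real, but it depends on the vector. Expect around three times the colonies with doxycycline-inducible lentivirus, and a benefit with episomal plasmids too. With Sendai, the likely trouble is that the drug switches on an antiviral response, which could block the RNA replication that keeps the factors supplied.

If you are set on CM272, use episomal plasmids, since you want to avoid integration. Transfect first and add the drug afterwards. You can start from the lentiviral regimen, 200 nM for 48 hours, and adjust it for your plasmid protocol.

In your place, I would expand the fibroblasts, freeze some back, and run the kit by its standard protocol with no CM272. Sendai is very efficient without help, so start there.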